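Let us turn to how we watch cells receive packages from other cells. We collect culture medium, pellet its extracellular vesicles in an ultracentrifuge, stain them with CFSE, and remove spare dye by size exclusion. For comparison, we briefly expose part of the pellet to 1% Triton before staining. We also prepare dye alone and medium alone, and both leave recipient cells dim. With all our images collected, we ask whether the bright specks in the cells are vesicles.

You might predict darkness in the Triton sample, but it can retain essentially all the signal. The dye finds protein, and the column finds large objects. A surviving vesicle qualifies, and so does a protein clump, however dim your other controls are. So test the treated eluate against the untreated one: count particles, measure fluorescence, and look by electron microscopy. Bilayers mean unfinished lysis, while fluorescent particles without them suggest aggregates. We have little evidence about which usually dominates. Until you know, claim only that labeled material associates with cells.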